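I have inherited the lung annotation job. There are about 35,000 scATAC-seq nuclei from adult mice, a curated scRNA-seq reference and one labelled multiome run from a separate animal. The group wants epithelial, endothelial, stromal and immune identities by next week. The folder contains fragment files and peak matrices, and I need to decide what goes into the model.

I should start from gene activity scores and use the multiome run to link them to RNA. The ready-made peaks are tempting, since pairing removes any need to match features and peaks retain distant enhancers. But most are undetected in a given nucleus, and pooling probably removes more noise than information.

First I will count fragments across gene bodies plus 2 kb upstream, with the same annotation and normalization for both ATAC datasets. Next I will train partial least squares on reference RNA, coding types as +1 or −1, and score the multiome RNA. Those scores, rescaled but still continuous, become the targets for a second model trained on multiome gene activity. Each query nucleus then takes the label with its largest rescaled prediction.

I cannot assume a gain in lung, because support comes from one healthy tissue and is strongest for broad types. I will hold out multiome cells and compare gene activity against peaks, weighting every type's error equally. With just one run, that check will miss batch effects.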